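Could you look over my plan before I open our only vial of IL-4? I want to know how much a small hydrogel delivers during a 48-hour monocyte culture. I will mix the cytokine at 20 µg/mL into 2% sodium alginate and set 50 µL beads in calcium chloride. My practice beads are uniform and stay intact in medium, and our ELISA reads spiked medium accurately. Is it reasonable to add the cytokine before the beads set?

Adding protein before gelation is standard, but it can fail badly when the gel is set by radical polymerisation. In photocured PEG diacrylate, a cytokine at your concentration can become almost entirely undetectable, probably through radical damage or attachment to the network. Such gels are better made empty, washed and loaded by soaking.

Your beads set because calcium ions bridge alginate chains. That step involves no initiator and generates no radicals, so go ahead and mix the IL-4 in.

Each bead starts with 1 µg. Keep the calcium bath and rinses, because some cytokine will diffuse into them, and assay them against standards in matching solutions. Subtract that loss from the input to obtain the loaded mass.

Move the beads into medium at 37 °C, and exchange it fully at 2, 6, 24 and 48 hours. The fraction delivered is the sum of concentration times volume across collections, divided by loaded mass. Finally, check that each interval supplies what your monocytes need, with empty beads as the control.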